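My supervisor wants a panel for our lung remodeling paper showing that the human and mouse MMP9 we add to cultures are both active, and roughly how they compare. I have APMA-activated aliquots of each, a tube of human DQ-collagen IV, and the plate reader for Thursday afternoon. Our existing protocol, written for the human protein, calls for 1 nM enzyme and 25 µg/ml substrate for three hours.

Most people would simply add a mouse column to the existing protocol, since collagen IV is a classic MMP9 substrate. If I do that, I should expect fluorescence to build in the human wells while the mouse wells stay at background. Mouse MMP9 can be active and still show no detectable cleavage of this human collagen at 1 nM, so my panel could wrongly suggest that we treated cultures with inactive protein.

I will build the figure around a sensitive quenched peptide that both enzymes cleave. With peptide at 20 µM, I can begin near 0.06 nM human and 0.15 nM mouse enzyme and vary each until I know where initial rate follows concentration. Each bar will show the sample slope minus the no-enzyme slope, divided by enzyme concentration.

Support for the collagen result is scant, so I will also check that tube against both enzymes. If the human enzyme cuts it and the mouse enzyme cuts only the peptide, I will report undetectable cleavage for that pairing under our conditions, without claiming a mechanism or anything about lung tissue.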